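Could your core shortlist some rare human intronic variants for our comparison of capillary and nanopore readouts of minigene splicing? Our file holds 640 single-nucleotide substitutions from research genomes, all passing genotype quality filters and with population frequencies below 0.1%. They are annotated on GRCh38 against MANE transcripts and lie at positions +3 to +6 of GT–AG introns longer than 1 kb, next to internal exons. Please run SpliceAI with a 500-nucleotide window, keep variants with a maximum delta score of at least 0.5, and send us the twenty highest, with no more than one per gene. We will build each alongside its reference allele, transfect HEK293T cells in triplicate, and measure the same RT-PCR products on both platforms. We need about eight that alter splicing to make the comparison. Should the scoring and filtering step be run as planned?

You need eight splice-altering variants from twenty, a success rate of 40%, and you do not need them to represent all rare variants. Taking the highest scores favours strong effects, which would bias a survey of splicing but suits the job of supplying products for two instruments to measure.

Positions +3 to +6 are part of the donor sequence recognised by U1 snRNA, and ordinary GT–AG donors beside internal exons are the kind of site SpliceAI handles best. Its difficulties with deep intronic or unusual sites therefore matter little. Quality-filtered substitutions on one genome build, with MANE annotation, also leave little ambiguity about what is being scored. The 500-nucleotide window takes in the native donor and nearby cryptic alternatives, and a high score for either loss or gain would be useful to you.

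Will enough variants pass? Twenty is only about 3% of your 640, and substitutions in this region, especially at +5, often weaken a donor. Unless the file is concentrated in very few genes, I expect enough above 0.5 even with one per gene. Any shortfall would be plain in the output before you had spent anything on cloning.

Some predictions will fail in the cells, because a minigene lacks much of its native context and HEK293T cells may process an exon differently from its usual tissue. Donor recognition relies on machinery common to all these cells, though, and your paired reference constructs will expose exons that splice badly regardless of the variant. You can lose twelve candidates and still have your eight. PCR may favour shorter products, but both platforms receive the same material, so that gives no reason to select differently. Adding another predictor would mostly reshuffle strong candidates at the cost of more work.

Yes, we should run the scoring and filtering as you specified and send you the top twenty. I cannot vouch for any single variant, but I think you are very likely to get at least eight that alter splicing.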